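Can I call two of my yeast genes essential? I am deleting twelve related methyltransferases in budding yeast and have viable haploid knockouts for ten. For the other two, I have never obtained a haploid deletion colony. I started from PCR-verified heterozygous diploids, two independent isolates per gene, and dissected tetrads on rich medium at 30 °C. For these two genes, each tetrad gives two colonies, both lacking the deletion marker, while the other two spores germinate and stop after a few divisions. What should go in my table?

The usual reading is that a knockout you cannot recover marks an essential gene, and its flaw is that the deletion may never have been made. A poor construct or an awkward locus can defeat every transformation. In a redundant family, where few genes are essential, these technical failures can outnumber the real ones, so empty transformation plates justify only "undetermined".

Your deletions, however, were made. You verified them in diploids, where the second copy kept the cells alive, and meiosis then delivered each deletion to half the spores. Failed integration cannot explain your missing colonies. You have watched cells inherit a confirmed deletion and stop proliferating while their sister spores grew on the same plate. Agreement between independent isolates also makes a stray lethal mutation unlikely.

Go ahead and list both genes as "Essential for vegetative growth on rich medium at 30 °C". Give the strain background, the diagnostic PCRs, the tetrad counts and the marker segregation. List the other ten as dispensable under those conditions, noting any slow growth separately.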